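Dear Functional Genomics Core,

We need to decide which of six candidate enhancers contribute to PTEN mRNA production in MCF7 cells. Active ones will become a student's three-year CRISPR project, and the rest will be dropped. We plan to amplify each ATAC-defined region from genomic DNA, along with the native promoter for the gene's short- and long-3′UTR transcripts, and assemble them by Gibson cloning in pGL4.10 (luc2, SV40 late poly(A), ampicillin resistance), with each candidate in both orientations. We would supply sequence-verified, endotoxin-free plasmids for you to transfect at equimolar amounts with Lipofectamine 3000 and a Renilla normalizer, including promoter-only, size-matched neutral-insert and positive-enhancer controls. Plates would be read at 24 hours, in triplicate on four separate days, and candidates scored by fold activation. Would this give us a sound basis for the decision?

Let us follow what has to happen for a candidate to register. A transcript must be started, then cleaved and polyadenylated, then translated. Light output roughly tracks the initiation rate multiplied by the fraction of transcripts successfully processed, so we should ask whether both terms have room to rise.

Several familiar worries are already covered. Equimolar DNA, Renilla and the neutral insert address delivery and plasmid size, while testing both orientations helps expose inserts acting as promoters. Luciferase turns over within hours, so 24 hours should allow ample signal, and the positive enhancer will show whether the promoter can be driven harder.

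The processing term is more troubling. The SV40 late poly(A) signal is very efficient, whereas PTEN makes its short and long transcripts by choosing among native sites, where weaker ones can be read through. Cloning their promoter does not capture that choice, and enhancers can influence cleavage as well as initiation. As a rough illustration, an element that lifts processing at a weak site from 20 to 60 percent triples that transcript. If SV40 already processes about 90 percent, the same element can give only about 1.1-fold. We would drop it while every control looked perfect.

We also have to compare hundreds or more incompletely chromatinized plasmids, each with the candidate beside the promoter, against a few chromosomal copies acting at their natural distance. A strong reporter hit could therefore regulate another gene entirely. Checking six regions in place would take roughly two months, against three years committed.

I am fairly confident that the screen alone risks misclassifying candidates, although I cannot say whether any of these six acts through processing. I would make two changes. First, test parallel constructs, including controls, with PTEN's proximal poly(A) site and flanking sequence replacing SV40. Second, before keeping or dropping any candidate, silence each by CRISPR interference in MCF7 and measure total and long-3′UTR PTEN mRNA, letting that result settle disagreements.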